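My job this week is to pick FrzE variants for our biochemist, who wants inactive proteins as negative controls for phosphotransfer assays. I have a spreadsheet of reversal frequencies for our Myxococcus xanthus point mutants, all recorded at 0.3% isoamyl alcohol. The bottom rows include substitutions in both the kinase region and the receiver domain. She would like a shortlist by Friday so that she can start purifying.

If I simply take the bottom rows, I could hand her an active kinase as a negative control. The receiver restrains FrzE, and without that restraint a dose this high can shut reversals down, probably by over-signaling. I will retest candidates from zero alcohol through the wild-type plateau, beside wild type and a kinase null. Any that exceed wild type at low doses before collapsing come off the list. Deleting the amplifier FrzZ should restore their high-dose reversals if excess signal is responsible. I will shortlist variants that stay null-like throughout, for her to confirm biochemically.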